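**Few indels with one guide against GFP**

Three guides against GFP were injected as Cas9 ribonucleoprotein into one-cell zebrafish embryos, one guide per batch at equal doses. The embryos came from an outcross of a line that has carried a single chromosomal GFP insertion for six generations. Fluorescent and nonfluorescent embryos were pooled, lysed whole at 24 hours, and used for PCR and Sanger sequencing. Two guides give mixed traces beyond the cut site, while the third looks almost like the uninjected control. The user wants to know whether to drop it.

Whole-embryo lysis can hide editing when the target is on an injected plasmid, because cytoplasmic copies appear to escape editing and dilute the signal. That situation calls for nuclear isolation and about double the ribonucleoprotein dose. Here, GFP is inherited on a chromosome, so the amplified copies were already nuclear, and the ordinary lysate is the right sample. Quantify the traces against the uninjected control with TIDE as usual. Provided the injections went well and the third guide matches the transgene, treat it as weak and continue with the better of the other two.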